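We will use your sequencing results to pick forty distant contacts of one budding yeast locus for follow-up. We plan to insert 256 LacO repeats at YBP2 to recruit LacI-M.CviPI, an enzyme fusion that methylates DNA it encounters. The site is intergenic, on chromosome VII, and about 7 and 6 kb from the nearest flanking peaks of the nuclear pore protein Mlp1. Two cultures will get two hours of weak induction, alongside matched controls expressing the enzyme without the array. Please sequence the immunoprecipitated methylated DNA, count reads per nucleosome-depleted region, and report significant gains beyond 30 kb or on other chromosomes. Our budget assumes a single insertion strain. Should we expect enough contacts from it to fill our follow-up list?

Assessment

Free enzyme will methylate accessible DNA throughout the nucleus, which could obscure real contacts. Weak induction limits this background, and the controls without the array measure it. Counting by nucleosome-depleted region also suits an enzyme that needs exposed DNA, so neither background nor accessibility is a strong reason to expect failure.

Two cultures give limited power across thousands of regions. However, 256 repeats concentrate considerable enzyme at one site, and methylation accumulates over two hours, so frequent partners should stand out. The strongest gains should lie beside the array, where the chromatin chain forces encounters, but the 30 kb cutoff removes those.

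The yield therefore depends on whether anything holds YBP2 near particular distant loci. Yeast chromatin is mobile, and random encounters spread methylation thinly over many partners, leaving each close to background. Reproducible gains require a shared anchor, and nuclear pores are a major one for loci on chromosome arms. With Mlp1 peaks 6 and 7 kb away, YBP2 should be carried toward a pore whenever either neighbor attaches. The issue is how that spacing affects the number of partners marked. A shorter tether would concentrate encounters on a few regions, while a longer one would reach more regions less often. Either could plausibly give more significant hits.

Which one does is empirical knowledge that no calculation from this plan would supply. Distant contacts are generally scarce when an array sits within about 3 kb of an attachment site, and plentiful, around a hundred or more, at about 6 to 9 kb. Greater freedom of movement is a likely but unproven explanation, and support for the exact distances is limited. This insertion has the favorable spacing on both sides.

The forecast is roughly a hundred distant contacts, so the work should proceed with the single budgeted strain and take the forty strongest for follow-up. Confidence in filling the list is fairly high, since even half that yield would suffice.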